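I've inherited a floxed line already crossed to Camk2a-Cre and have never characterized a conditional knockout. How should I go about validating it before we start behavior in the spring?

Establish three things: the genotypes are right, the protein disappears where it should, and the mice are fit to test. First find out exactly which Camk2a-Cre line you have and which exons are floxed, since lines differ in onset and spread.

Genotype your breeders for Cre and the wild type, floxed and deleted alleles. A deleted band in ear DNA suggests germline recombination, a known problem with this driver, especially through males. Breed Cre-positive flox/flox females to flox/flox males and keep screening the pups.

Next, take three or four mice per genotype at your planned testing age and run westerns on cortex, hippocampus and striatum, with cerebellum as a comparison. Expect partial loss if glia or untargeted neurons also express the gene. Stain sections from another three per genotype to see which cells lose it. Without a good antibody, use qPCR or BaseScope targeting the floxed exon, because the remaining transcript may persist. An Ai14 cross helps map Cre activity, but doesn't prove your gene is deleted.

If your gene is expressed in striatum, co-stain those sections for choline acetyltransferase (ChAT). The BAC iCre line also recombines in most striatal cholinergic interneurons, and other lines need checking. These sparse cells are easy to miss, and losing your protein there could contribute to a behavioral phenotype.

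Finally, check weight, brain anatomy and open field activity, and watch for handling seizures. Start breeding about four months before behavior, aiming for roughly 15 per genotype with floxed littermate controls, plus a Cre-only comparison if possible.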